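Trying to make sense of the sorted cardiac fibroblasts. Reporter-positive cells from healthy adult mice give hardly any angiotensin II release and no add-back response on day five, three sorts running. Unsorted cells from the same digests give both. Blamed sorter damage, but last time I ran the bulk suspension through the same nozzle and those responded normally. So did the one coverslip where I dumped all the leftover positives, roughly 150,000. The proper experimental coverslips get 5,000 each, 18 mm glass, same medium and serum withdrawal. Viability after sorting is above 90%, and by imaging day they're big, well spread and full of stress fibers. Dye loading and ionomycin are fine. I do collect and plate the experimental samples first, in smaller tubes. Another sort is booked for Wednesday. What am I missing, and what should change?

Plating density is my best bet, and your leftover coverslip is the clue. The same sorted population responds at about 59,000 cells per cm² and fails at 2,000. Five sparse days on glass favor large, stress fiber-rich myofibroblasts, along with weak angiotensin II release and little or no calcium entry.

On Wednesday, aim above roughly 30,000 per cm² locally, as a working target rather than a sharp threshold. Place 10,000 cells on dry glass in a 10 µL drop no wider than 6 mm. Alternatively, put your 5,000 cells into a 3 to 4 mm silicone well to match the successful density, or about 17,000 into a 6 mm cloning ring. Keep the chamber humid, and remove any barrier and top up once they attach, usually in one to two hours, though freshly sorted cells may need longer. Image within the patch, avoiding its sparse rim.

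Collection is the other candidate, since small samples lose cells on tube walls and during spins. Pool all positives in one serum-coated tube containing medium, count, then split. Plate sparse and dense coverslips from that pool and from unsorted cells. If both fail only when sparse, it's density. Include one sparse coverslip collected the old way, because failure there alone would implicate the tubes or order.

On sister coverslips, give 1 µM thapsigargin in calcium-free buffer, then add back 2 mM calcium. Weak angiotensin release may leave stores too full to trigger entry, so your missing add-back needn't be a second defect.

If small dense patches still fail, check attached density and α-smooth muscle actin, then pool mice to reproduce the 150,000-cell condition, or image on day two, before activation advances.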